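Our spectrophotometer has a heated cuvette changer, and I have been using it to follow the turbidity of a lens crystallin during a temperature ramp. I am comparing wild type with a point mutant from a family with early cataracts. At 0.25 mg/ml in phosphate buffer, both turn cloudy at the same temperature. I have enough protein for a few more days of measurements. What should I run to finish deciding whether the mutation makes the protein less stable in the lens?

**Best answer:** Run both crystallins again with and without 30% Ficoll, and compare the gap between them in the two media. Lens cells are packed with protein, whereas your cuvette contains mostly water. When space is scarce, partly unfolded molecules associate more readily, and a mutant that looks normal in buffer may aggregate well before wild type. Further buffer replicates cannot reveal that.

1. Dissolve Ficoll 70 to 40% (w/v) in your phosphate buffer, and bring each protein to 1 mg/ml.
2. Combine one part protein with three parts Ficoll stock or plain buffer. Use a positive-displacement pipette for the viscous stock, and avoid bubbles. Wild type in Ficoll is essential, since the additive may move its transition too.
3. Ramp all four mixtures at the same rate, at least three times each, rotating the cuvette positions. Include protein-free blanks of both media.
4. Subtract the matching blank and find the onset temperature, T, by the same rule for every trace. Compare temperatures rather than signal heights, because Ficoll changes refractive index and how quickly particles settle.
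5. Calculate ΔT = T(mutant) − T(wild type) for each medium, followed by ΔT(Ficoll) − ΔT(buffer). Put confidence intervals on all three. A clearly negative final value means that your original conditions understated the mutant's disadvantage.
6. Examine heated samples by native PAGE, since turbidity can miss small soluble oligomers.
7. If a gap appears, vary the Ficoll concentration and try dextran and sucrose. An effect shared by the polymers but absent with the small sugar supports crowding as the cause.

The evidence for such hidden defects is narrow, so I cannot give you an expected shift. Bear in mind also that this measures irreversible aggregation of protein that has already folded. It does not give an equilibrium stability or show how the crystallin folds in a living lens.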